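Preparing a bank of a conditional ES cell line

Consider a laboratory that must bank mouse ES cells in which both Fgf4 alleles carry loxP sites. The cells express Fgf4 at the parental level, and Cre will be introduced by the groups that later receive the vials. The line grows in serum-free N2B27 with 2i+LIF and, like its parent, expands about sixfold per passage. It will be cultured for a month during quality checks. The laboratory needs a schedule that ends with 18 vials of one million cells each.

Choose the medium according to the genotype the cells have while they are being grown. Cells that lack Fgf4 can proliferate much more slowly over long periods in serum-free 2i+LIF, and are therefore maintained with 10% fetal bovine serum, which is removed at least a day before experiments. This conditional line has not been exposed to Cre and still expresses Fgf4 normally. It can be banked by the standard serum-free procedure.

1. Grow the cells on the usual coating in N2B27 containing 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Feed and passage them on the parental schedule.

2. Count viable cells at every passage. The fold expansion, F, is the number harvested divided by the number seeded. For a passage lasting t hours, the doubling time in hours is t × ln(2)/ln(F).

3. Split no more thinly than 1:F. Here, a 1:6 split keeps the seeding density steady from one passage to the next.

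4. During the month of maintenance, confirm the genotype, check the karyotype and test for mycoplasma.

5. Calculate the starting number for the final expansion as N/F^k, where N is the target and k is the number of passages. For 18 million cells after two passages, this is 18,000,000/36, or 500,000 cells. Starting with 600,000 leaves a margin for losses.

6. Carry all the cells forward at the intermediate split, increasing the culture area to preserve the normal density.

7. Harvest while the cultures are growing actively. Dispense one million cells per vial in the laboratory's usual freezing medium, cool at about 1 °C per minute to −80 °C, and transfer to liquid nitrogen storage.

8. Thaw one spare vial to check recovery. Record the passage number, the medium and the unrecombined state of the alleles on the sheet that accompanies the bank.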